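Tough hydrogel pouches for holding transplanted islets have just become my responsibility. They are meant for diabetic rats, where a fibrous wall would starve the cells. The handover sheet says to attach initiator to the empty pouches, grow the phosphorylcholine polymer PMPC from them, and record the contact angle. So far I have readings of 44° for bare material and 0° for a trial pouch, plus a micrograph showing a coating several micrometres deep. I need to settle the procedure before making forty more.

That zero looks reassuring, but together with the micrograph it tells me the chains grew very long. Such growth can roughen a gel enough to make fibrosis far worse than leaving it bare. I could be walling in the islets with the coating meant to protect them.

The main change I need is free initiator to compete for monomer. Repeat units per chain come to roughly conversion times monomer concentration divided by free initiator concentration. With 500 mM monomer and 50 mM 2-hydroxyethyl 2-bromoisobutyrate, I should approach ten, which I can check from vinyl consumption by NMR with an internal standard.

The sheet also needs new pass criteria. I want phosphorus on the surface and roughness no greater than bare material, ideally around 1.5 µm RMS, with the profilometer settings held constant. An angle still near 44° is fine. Severalfold roughening means remaking with more free initiator.

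I am extrapolating from limited mouse evidence, with roughness only the suspected cause. Before committing islets, I will compare capsules around empty coated and uncoated pouches in rats.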